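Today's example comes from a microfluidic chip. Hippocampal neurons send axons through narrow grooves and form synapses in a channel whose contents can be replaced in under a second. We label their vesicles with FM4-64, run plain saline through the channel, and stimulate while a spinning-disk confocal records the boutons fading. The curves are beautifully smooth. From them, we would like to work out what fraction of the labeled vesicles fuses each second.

You might trust such rapid flow to remove everything. But flow carries away only dissolved dye, and FM4-64 is slow to let go of lipid. If the membrane is retrieved first, dye rides back inside. Your observed rate is roughly the true rate multiplied by the fraction of dye lost per fusion. Lose half, and exocytosis looks half as fast, however good your plumbing.

So put a β-cyclodextrin scavenger, Advasep-7 or Captisol, in the inlet reservoir at about 1 mM, along with glutamate receptor blockers. Run it through the wash, the baseline and, above all, the stimulation, because that is when fresh dye is exposed.

Finish with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline. Then divide each time window's rate of loss by its starting fluorescence.

Does this always work? Findings differ between laboratories, so test your chip. Run FM4-64 with and without scavenger, then the faster-dissociating FM2-10 with scavenger. If FM2-10 still wins the race, improve clearance before you call your number an exocytosis rate.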